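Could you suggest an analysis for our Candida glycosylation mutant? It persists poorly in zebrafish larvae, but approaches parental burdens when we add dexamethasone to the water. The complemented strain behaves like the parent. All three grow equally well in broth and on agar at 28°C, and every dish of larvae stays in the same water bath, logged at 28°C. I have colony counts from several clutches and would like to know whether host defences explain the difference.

Go ahead with the standard comparison. Such rescue can mislead in mice, which run warmer at night than a 37°C assay and can be cooled by cyclophosphamide. Your larvae take the temperature of their bath, whatever the treatment, and you tested growth at that very temperature.

Subtract mean log10 mutant burden from mean log10 parent burden within each treatment. Test the strain-by-treatment interaction, with clutch as a block. A smaller deficit under dexamethasone supports control by host defences, subject to the usual caution about other drug effects.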